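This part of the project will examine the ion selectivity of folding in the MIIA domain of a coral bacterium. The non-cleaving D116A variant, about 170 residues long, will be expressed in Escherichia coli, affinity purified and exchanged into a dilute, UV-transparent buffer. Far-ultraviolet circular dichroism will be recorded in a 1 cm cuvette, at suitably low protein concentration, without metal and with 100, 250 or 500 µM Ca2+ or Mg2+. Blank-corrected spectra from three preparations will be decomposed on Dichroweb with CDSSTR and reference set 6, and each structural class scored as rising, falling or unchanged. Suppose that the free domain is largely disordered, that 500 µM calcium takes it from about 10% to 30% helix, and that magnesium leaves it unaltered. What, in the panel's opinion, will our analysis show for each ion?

The size of the expected signal sets the scale. A gain of 20 percentage points of helix involves about 34 residues and should make mean residue ellipticity at 222 nm more negative by roughly 6,000–7,000 deg cm² dmol⁻¹, while the disorder minimum near 200 nm weakens. Both changes would be visible before any fitting.

One concern is that decomposition depends on the algorithm and reference proteins. Set 6 includes denatured proteins, however, which suits a disordered starting state, and helix is the class that CD determines best. Changing methods would typically move it by several points, far short of erasing a 20-point rise. Small strand and turn changes are less secure.

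Another concern is absorbance over the 1 cm path, since set 6 uses data down to 185 nm. The protein and buffer are already chosen accordingly, but chloride salts would add up to 1 mM chloride, which absorbs appreciably at the shortest wavelengths. Detector voltage will reveal this, and sulfate or perchlorate salts avoid it. It would not hide the helix bands at 208 and 222 nm.

The analysis should therefore score calcium as raising helix, from about 10% to about 30% at 500 µM, and lowering the unordered fraction. The lower concentrations should give intermediate or already saturated values, depending on affinity, while strand and turn changes cannot be predicted from the information given. Magnesium spectra should overlay the metal-free spectrum, with every class unchanged within scatter, showing that folding is selective for calcium over this range.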